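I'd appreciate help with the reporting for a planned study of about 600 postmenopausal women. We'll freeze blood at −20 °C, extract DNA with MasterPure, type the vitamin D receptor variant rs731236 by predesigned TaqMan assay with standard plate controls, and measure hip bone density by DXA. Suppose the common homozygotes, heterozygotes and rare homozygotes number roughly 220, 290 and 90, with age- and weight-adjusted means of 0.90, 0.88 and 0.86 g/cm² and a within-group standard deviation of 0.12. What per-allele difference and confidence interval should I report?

Let's imagine we published the wrong answer despite clean plate controls, and work backwards. Those controls show that the assay separates known genotypes without contamination. They cannot show that every woman's DNA behaved properly, since poor template or a neighbouring variant under a primer could make a heterozygote look homozygous.

How much of that could we have? Our counts give a minor allele frequency of 470/1,200, or 0.39, and Hardy–Weinberg expectations of about 222, 286 and 92. We observe 220, 290 and 90, so there is no sign of the heterozygote deficit that substantial dropout would leave. Frozen blood extracted with MasterPure is also ample for a short TaqMan amplicon. Miscalls unrelated to bone density would generally weaken the slope, and a rough error rate of 1% would shift it by only a few percent, far less than our sampling uncertainty.

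The other step the controls cannot see is the bookkeeping. Occasional sample swaps would again dilute the association slightly, while reversed allele labels would flip its direction. This variant is written as A/G or T/C depending on strand, but those are easy to distinguish, and we expect G, equivalent to C, to be the minor allele in most populations. Reading the dye assignments against the assay's context sequence settles it.

Now we can do the arithmetic. Coding genotypes as 0, 1 and 2, the means fall by exactly 0.02 per copy. The sum of squared deviations in allele count is 650 − 470²/600, or about 282. Taking 0.12 as the residual standard deviation after adjustment, the standard error is 0.12/√282, or 0.0071.

We should therefore report an age- and weight-adjusted difference of −0.020 g/cm² per minor allele, with a 95% confidence interval of about −0.034 to −0.006 and p about 0.005. We should name the allele and strand, and take the final figures from the individual-level regression.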